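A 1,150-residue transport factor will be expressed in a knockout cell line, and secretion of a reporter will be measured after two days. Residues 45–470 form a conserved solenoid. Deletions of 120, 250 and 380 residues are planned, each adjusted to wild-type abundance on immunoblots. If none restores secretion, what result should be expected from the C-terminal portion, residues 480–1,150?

The usual worry, that truncated proteins are simply degraded, is met by matching their abundance.

More important is that the forecast rests on a series whose members all keep some of the structure under test. Retained parts can restrain or disrupt an activity that resides elsewhere, so function need not fall steadily as material is removed. Talin, a protein that folds back on itself, illustrates this. It can capture more of a partner after losing a domain that binds that partner, possibly because other sites become accessible.

In the present case, even the largest planned deletion leaves 90 residues of solenoid. That remnant might misfold, misdirect the protein or inhibit the transport activity. The three failures would then have a single source, and the solenoid would be credited with a role that it may not have.

No confident prediction of failure is justified. Activity can come back when essentially all of a region is deleted, although how often is unknown. Express the portion beginning at 480, along with versions beginning near 471 and 495, and assay them even if they localize abnormally. Report secretion as a percentage of wild type, against a null control. Even modest activity, repeated in independent isolates, makes the solenoid dispensable here. Failure at all three endpoints supports a requirement, especially if the remainder still binds a known partner.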